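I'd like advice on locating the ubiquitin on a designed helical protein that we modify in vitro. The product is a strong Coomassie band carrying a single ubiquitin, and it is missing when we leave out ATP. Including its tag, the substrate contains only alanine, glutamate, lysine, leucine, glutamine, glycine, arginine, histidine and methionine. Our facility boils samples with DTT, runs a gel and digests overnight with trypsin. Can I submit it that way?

Yes, use the routine service. Preparation needs extra care when ubiquitin might sit on cysteine, serine or threonine, because DTT cleaves thioesters, and heat or long alkaline incubations can reduce ester recovery. Your substrate has none of those residues. Its ubiquitin should be amide-linked to a lysine or the amino terminus, and both bonds tolerate this treatment.

Boil, run the gel and digest as usual. Search for a 114.0429 Da addition on lysine and the protein's amino terminus. Accept sites with accurate precursor masses, localising fragments and no matching signal in the reaction without ATP.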